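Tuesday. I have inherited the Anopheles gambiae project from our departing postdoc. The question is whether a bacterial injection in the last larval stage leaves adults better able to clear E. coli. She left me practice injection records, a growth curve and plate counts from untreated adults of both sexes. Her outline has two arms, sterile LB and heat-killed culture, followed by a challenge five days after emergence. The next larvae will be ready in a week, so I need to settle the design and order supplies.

I should make live E. coli the main arm. Killing the culture looks cleaner, but the stimulus seems to work only if it is still around through metamorphosis. Her two arms could easily match, and I would miss a drop in load of well over half.

I will aim for 34,000 colony-forming units in 69 nL per larva, plating each day's suspension to check. Her arms become controls, along with untouched larvae. Persistence is only a plausible explanation, so I will also order 1 µm carboxylate-modified microspheres and inject them at 0.2% solids in PBS. If they help and dead cells do not, that favors persistence.

What about bacteria surviving into adults? A tetracycline-sensitive larval strain, a resistant challenge strain and selective plates solve the counting problem. I still need unchallenged adults for plain plates and hemocyte counts. Leftover bacteria or elevated hemocytes would mean writing "transstadial immune activation" instead of "priming."

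I will schedule three independent cohorts, with at least ten adults per arm and sex, and test whether the sexes respond differently.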